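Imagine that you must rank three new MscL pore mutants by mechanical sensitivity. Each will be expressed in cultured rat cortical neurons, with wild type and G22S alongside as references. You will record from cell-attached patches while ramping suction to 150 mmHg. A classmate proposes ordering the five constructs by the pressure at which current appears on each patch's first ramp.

Question 1. What could the proposed ranking miss?

It could miss even the difference between the references. Patches give either partial responses, seen as flurries of small currents, or full responses, which are larger, less noisy and end sharply on release. Wild type and G22S have almost equal partial thresholds, near the top of the ramp, whereas the full threshold of G22S is lower by around 50 mmHg. First ramps often appear to catch partial responses, though this ordering hasn't been examined systematically. Averaging all ramps can also dilute the difference.

Question 2. How should you obtain the ranking?

Begin with a few patches per construct, repeat the same ramp about ten times, and plot response shape and threshold against cycle. A few ramps will serve if responses are full and stable immediately. If thresholds go on sliding, compare the same cycles across constructs. If differences emerge only in later, settled full responses, try about ten standardized cycles per patch.

Most importantly, classify every response without knowing its construct, and calculate sensitivity from the full ones only. Use one value per cell, plan for fewer usable cells, and report how many patches never respond fully. Finally, measure excised patches. For G22S the two estimates should fall within about 10 mmHg, but no such benchmark exists for the others.

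Question 3. Is this certain to rank the new mutants correctly?

No. Sorting does separate G22S from wild type, but new pore mutants need not follow that pattern, and ten cycles is a starting guess that has not been tested. The pilot plots and excised patches will show how far you can trust it for each construct. Confirm that your references separate, rank the mutants that give stable full responses, and report the rest as unranked.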